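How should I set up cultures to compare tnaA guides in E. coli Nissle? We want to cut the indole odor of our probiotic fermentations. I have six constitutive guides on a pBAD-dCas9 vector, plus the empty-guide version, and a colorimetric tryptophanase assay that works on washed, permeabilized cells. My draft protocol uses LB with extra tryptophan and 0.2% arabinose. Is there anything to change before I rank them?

Take the arabinose out of your first experiment. Tryptophanase expression is very sensitive to catabolite repression, so adding a sugar could lower your signal whichever guide is present. Giving the empty vector the same dose would expose that effect, but could leave you ranking six strains near the detection limit.

You may not need induction anyway. Basal expression from pBAD can provide enough dCas9 to repress a target around 100-fold. Both that figure and the suppression by 0.2% arabinose apply to gusA in BL21(DE3), so check how well they carry over to your gene, strain and vector.

Grow the empty-guide strain and two or three likely winners in LB with tryptophan and no added sugar. Include a tnaA deletion for background if you have one. Measure initial rates, normalize to OD600, and divide the control rate by each guide's rate. If the control is high and good guides approach background, rank all six that way. Should none repress well, work upward from a trace of arabinose, accepting only concentrations that leave the control's activity intact.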